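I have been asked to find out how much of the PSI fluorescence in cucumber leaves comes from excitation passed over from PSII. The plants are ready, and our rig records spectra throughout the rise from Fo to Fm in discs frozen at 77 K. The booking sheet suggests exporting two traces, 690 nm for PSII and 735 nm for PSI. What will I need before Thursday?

I need whole spectra, because PSII's long emission tail mimics spillover. It outlasts the PSI band, so contamination is lowest near 750 nm and grows again beyond.

I will first measure R = Fv/Fm at 690 nm and every 10 nm across 730–780 nm, then read PSI where R is lowest. Some PSII remains even there. Using my Fm spectrum, I will fit R(λ) = γR690 + (1 − γ)RI, with PSII share γ = (a + bλ)/Fm(λ), for a, b and pure PSI's ratio RI. My spillover fraction is then (R/R690 − γ)/(1 − γ).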